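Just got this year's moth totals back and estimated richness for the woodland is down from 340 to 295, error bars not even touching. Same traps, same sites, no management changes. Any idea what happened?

My best bet is an ordinary difference between seasons, made to look decisive by error bars that are too narrow. Many richness estimators treat every moth as an independent draw, whereas catches vary enormously between nights. Some projections also omit the uncertainty in the fitted parameters. If yours is a logseries projection, a standard error near the square root of 0.69 times Fisher's alpha suggests a formula that ignores how little you sampled. Recalculate with a jackknife that drops whole trapping nights or weeks, and put an interval on the difference itself.

Weather is the next suspect. Cold, windy or moonlit nights cut catches, and a poor spring or last year's drought can reduce real numbers. Compare total catch and observed species first, then compare the years at equal sample coverage in iNEXT, using matching weeks. If the gap closes, you mostly sampled less completely. If the missing species share a flight period, look at that period's weather and any missed nights.

Then check for quiet changes in method, such as ageing bulbs, a new identifier, or micromoths and dissections still awaiting names. Rerun both years on macromoths with one checklist. If you use Chao1, compare singletons and doubletons too, since a handful can move it by dozens.

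If the drop survives, ask your county recorder whether nearby sites fell too, which would point to a regional bad year. I'd keep the protocol unchanged and want another two or three seasons before calling it a decline.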